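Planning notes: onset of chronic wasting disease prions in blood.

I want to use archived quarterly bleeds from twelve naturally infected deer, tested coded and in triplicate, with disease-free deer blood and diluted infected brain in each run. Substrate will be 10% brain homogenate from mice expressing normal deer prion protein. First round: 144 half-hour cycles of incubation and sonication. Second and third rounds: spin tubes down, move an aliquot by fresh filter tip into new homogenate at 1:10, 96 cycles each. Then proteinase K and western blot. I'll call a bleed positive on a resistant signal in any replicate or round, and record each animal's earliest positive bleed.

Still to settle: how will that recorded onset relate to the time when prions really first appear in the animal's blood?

Let's imagine our onset dates are wrong, though every control behaved, and trace back why.

We might suspect carryover, since a trace moved between tubes can amplify, and one positive replicate sets the date. But we spin down and change tips, and disease-free blood goes through the same rounds. If those tubes are interspersed, contamination frequent enough to shift most dates should show up in them. A rare event could escape and misdate one deer, probably leaving an isolated positive followed by negatives.

What our controls can't see is a missed seed in blood. Diluted brain shows that amplification works, but blood contains inhibitors, and early seeds may be so scarce that three small aliquots contain none. Negatives would stay clean and brain would still amplify. Some early misses are very likely, and each costs us three months.

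So we should expect recorded onset to lag true appearance, by up to a quarter from the bleed spacing, plus however long prions stay below detection, which could be several more quarters. We should report it as first detectable seeding activity, and we can't assume that the preceding negative bleed was prion-free. Spiking brain dilutions into similarly stored negative blood will gauge inhibition, and retesting isolated positives from fresh aliquots will check the rare early call.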